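A hasty reader would conclude that yeast's origin recognition complex must hydrolyse ATP to grip DNA, since a mutant unable to hydrolyse it binds poorly in stringent assays. But the normal complex binds well with a slowly hydrolysed ATP analogue. The mutation has damaged binding too.

Now consider a fruit fly transcript encoding two proteins. A point mutation assigned to one also depletes the other, possibly by affecting their shared message. Restore only the named gene, and the animals survive but remain impaired. In both cases, a supposedly precise change removes more than its label admits.

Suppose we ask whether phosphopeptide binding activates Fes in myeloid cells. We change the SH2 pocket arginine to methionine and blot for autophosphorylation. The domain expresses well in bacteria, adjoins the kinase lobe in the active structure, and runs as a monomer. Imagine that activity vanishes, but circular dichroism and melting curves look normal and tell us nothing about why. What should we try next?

Notice that one small domain both holds a ligand and supports its neighbour. Where jobs share a structure, damage can travel between them. Our pocket is the intended target, like hydrolysis or the named gene, and the activating surface is the possible bystander. Ignore it, and we may overstate the need for ligand.

Measuring protein abundance, as in the flies, won't help, because this mutant can be present and folded while its interface is perturbed. So label both SH2 domains with ¹⁵N, record matched ¹H-¹⁵N HSQC spectra without ligand, and map the differences onto the active structure. Shifts at the interface don't prove a weaker contact, but they leave the mutant ambiguous. If you see them, ask whether phosphopeptide stimulates purified wild-type Fes.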